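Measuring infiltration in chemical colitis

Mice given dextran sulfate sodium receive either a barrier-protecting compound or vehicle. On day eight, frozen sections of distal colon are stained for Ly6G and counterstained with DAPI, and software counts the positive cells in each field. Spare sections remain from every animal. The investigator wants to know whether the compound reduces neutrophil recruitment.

Restain for neutrophil elastase, EpCAM and DAPI, classify the epithelium first, and count only elastase-positive, EpCAM-negative cells. Ly6G alone cannot identify neutrophils here, because distal colonocytes express it strongly even in health, although proximal epithelium shows little or none.

Colonocytes could supply most of the positive cells, though the size of the error in images is unmeasured. A compound that saves epithelium from ulceration may therefore seem to increase infiltration. Subtracting a healthy baseline fails because the colonocyte population changes with disease, and neither isotype controls nor higher thresholds correct real expression.

Pilot the panel on healthy proximal, healthy distal and inflamed colon, then sample at a fixed distance from the anus. Confirm ring-shaped or lobed nuclei in a subset, and score neutrophils in epithelium and crypt abscesses by hand. For each mouse, divide total neutrophils by the length of muscularis mucosae examined, since oedema inflates area.

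This procedure has not been benchmarked, so check that healthy distal colon scores near zero. Continuous rows of counted cells suggest misclassified colonocytes.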